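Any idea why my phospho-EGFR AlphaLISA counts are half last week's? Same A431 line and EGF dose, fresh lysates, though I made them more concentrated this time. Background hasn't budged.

My best bet is the hook effect from the more concentrated lysate. A431 cells have so much EGFR that it can saturate the antibodies on each bead separately, so fewer bead pairs form and counts fall while background stays put.

Run a twofold dilution series of stimulated and unstimulated lysate in the kit's lysis buffer, out to about 1:64. Include the kit's positive control or last week's lysate if you froze some.

1. If counts rise on dilution, it's the hook or interference from the concentrated lysate. Either way, work well down the linear part of the curve and keep that protein concentration each time.
2. If counts fall proportionally and the control is normal, you probably have less phosphorylation. If you concentrated the lysate by growing denser cells, return to the old density. Serum-starve, use a fresh EGF aliquot, match the stimulation time and add fresh phosphatase inhibitors.
3. If the control is down too, suspect the reagents or the read. Try donor beads that have been kept dark, and let the plate reach the reader's temperature, since Alpha signal is sensitive to both.

If it is the hook, your lysates are fine to dilute and rerun. Don't rescale this week's numbers, though, because past the hook your strongest samples can read lowest.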